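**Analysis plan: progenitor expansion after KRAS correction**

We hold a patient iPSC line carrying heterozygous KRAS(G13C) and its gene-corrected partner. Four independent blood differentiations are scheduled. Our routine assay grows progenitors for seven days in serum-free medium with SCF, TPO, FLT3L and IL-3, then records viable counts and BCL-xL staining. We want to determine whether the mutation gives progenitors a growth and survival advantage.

The routine medium contains IL-3, which can reverse the answer. Mutant progenitors survive and cycle better than wild type in SCF plus FLT3L, yet yield fewer cells with IL-3. We will therefore estimate the genotype effect separately for each medium.

1. We will sort lineage-negative CD34+CD43+ cells and seed equal numbers, so that less efficient progenitor formation by the mutant is not mistaken for poor expansion.
2. The primary comparison will be SCF plus FLT3L with and without IL-3. The routine cocktail will run alongside, as will single cytokines where cell numbers allow.
3. On day seven, we will calculate cells per well as viable events × beads added / bead events.
4. We will divide mutant yield by corrected yield for each medium within each differentiation. A ratio that consistently moves from above one to below one when IL-3 is added will count as a reversal. No general effect size is established, so its size and uncertainty will come from our independent differentiations.
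5. We will measure EdU incorporation and death separately in lean and rich media. Annexin V/7-AAD and sub-G1 gates will retain dying cells, and we will check whether these readouts account for the yields.
6. Expression will be compared after culture and within the donor pair, since freshly sorted genotypes look nearly identical. Higher BCL-xL will not count as better population survival, because survivors can express more of it while their culture falls behind. Raised p16 or p21 would fit a stress response without proving it.
7. Any later drug testing will use a medium with adequate viability and normalize each genotype to its own vehicle.

The expected pattern rests on one allele and mainly one donor, and findings elsewhere are mixed. The analyst must check the direction at step 4 before interpreting markers. Conclusions will name the medium and will not extend to primary cells or behavior in vivo.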